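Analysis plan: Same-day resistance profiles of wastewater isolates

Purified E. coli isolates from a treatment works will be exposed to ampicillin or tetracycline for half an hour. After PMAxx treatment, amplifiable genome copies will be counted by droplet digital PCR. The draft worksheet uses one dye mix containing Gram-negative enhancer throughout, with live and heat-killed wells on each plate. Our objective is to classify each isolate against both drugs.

The shared mix will be replaced by conditions chosen for each antibiotic. With enhancer, ampicillin-exposed resistant cells can lose as much signal as dead ones, although drug-free controls behave perfectly. Without it, tetracycline-susceptible cells can retain their signal. Digital counting corrects neither error, because both arise before droplets form.

We will first incubate resistant and susceptible references, at about 10^7 CFU/mL, for 30 minutes at 37°C with 16 µg/mL ampicillin, 8 µg/mL tetracycline or no drug. Portions will receive no dye, 25 µM PMAxx, or PMAxx with 1× enhancer, followed by 10 minutes of darkness and 10 minutes of light on ice.

The endpoint is retained fraction = copies with dye / copies without dye. An acceptable condition must leave the exposed resistant reference near its drug-free value and the susceptible reference clearly lower. We anticipate using enhancer only for tetracycline, although support is limited and comes from other readouts.

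Both exposed references will accompany every plate, and failure of either makes that drug's results indeterminate. Calls will remain presumptive pending broth microdilution.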